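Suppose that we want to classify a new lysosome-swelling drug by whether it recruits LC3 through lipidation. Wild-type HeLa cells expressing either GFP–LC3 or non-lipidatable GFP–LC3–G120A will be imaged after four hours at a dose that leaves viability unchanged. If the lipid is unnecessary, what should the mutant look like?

Artifacts from dying cells are the obvious fear, but this dose spares them. More important is that the tested molecule has an unseen rival, and where capacity is limited, a favoured occupant can conceal another's ability. Certain transporters seem unable to carry ATP in yeast grown on oleate, probably because an oleate derivative keeps them busy.

Here native lipidated LC3 might fill the lysosomal sites. The mutant could therefore look diffuse even if the lipid is unnecessary, and we would misclassify the drug.

During viral infection, G120A can remain diffuse in wild-type HeLa cells while forming puncta in ATG5 knockouts. For drugs this is only a suspicion, so test both reporters in parental and knockout cells, confirming that the latter lack lipidated LC3 even after chloroquine. Subtract each combination's vehicle count. If lipidation is dispensable, both reporters should gain lysosomal puncta in the knockout.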